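Ship blood cold to preserve the resting red cell calcium signal

When healthy human blood is held in heparin or EDTA at room temperature, its red cells' resting Fluo-4 signal, read in calcium-containing buffer, rises above fresh values within three days. The usual room-temperature heparin shipment can therefore make a storage artifact look like abnormal calcium.

Warm cells consume glucose faster, and ATP falls during storage. This may make them accumulate calcium, but that link isn't established. Swollen cells might instead load or retain dye differently, so a brighter signal doesn't prove a calcium leak.

Either way, ship cold in citrate-phosphate-dextrose-adenine (CPDA). Fill a 9 mL CPDA tube to its nominal volume, keep the whole blood at 4 ± 1°C, and measure as soon as possible, within 72 hours. Cold heparin and cold EDTA also preserve the signal, but CPDA best limits vesicle shedding and works at 22°C too, which helps if cooling fails.

Returning cells from CPDA or EDTA to calcium-containing buffer often causes a transient calcium overload. Run a time course, and if the signal overshoots, first try reading at a fixed time on the plateau, although this remedy isn't established. Identically shipped healthy blood may reveal shared artifacts, but not deterioration specific to patient cells.

Results differ between labs, so check your own samples. Hold heparin and CPDA blood from several relevant donors at 4°C and 22°C for your expected delay, shaking intermittently. Compare resting signal and hemolysis with freshly drawn heparin blood from the same donors, loaded, equilibrated and imaged identically in the same session. Accept a condition if hemolysis stays near fresh levels and the signal difference, including scatter, is small beside the effect you seek. Otherwise reject it. This shows which handling preserves your reading, but not why.

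This advice covers microscopy of healthy cells under simulated transport. It isn't established for patient cells, real couriers, flow cytometry, other dyes or absolute calcium concentrations. Cold slows the calcium pump, so a preserved reading doesn't guarantee normal calcium handling. Responses to lysophosphatidic acid have no clear best shipping condition, so validate stimulated assays separately.

Heparin remains fine when you measure straight after collection. For sodium and potassium gradients, room-temperature heparin beats cold heparin, although plasma potassium still needs correction. CPDA and EDTA bind calcium, so neither suits plasma ionized calcium measurements.

For resting calcium after shipment, use cold CPDA by default, and keep room-temperature heparin only if it passes your check. If cold CPDA fails, use whichever condition passes. If none does, shorten the delay or measure on site.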